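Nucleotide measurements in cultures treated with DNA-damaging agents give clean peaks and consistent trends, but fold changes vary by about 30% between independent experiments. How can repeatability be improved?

Start by standardizing the state of the cultures and the timing of treatment. With clean peaks and consistent trends, most of the scatter probably arises before the instrument. A 30% spread between independent experiments is fairly ordinary, but it can often be reduced.

Because dNTP pools peak in S phase, small differences in growth shift both the baseline and the response. Use the same medium lot, inoculum history and density at treatment, such as OD600 0.3 for microbes or 50% confluence for adherent cells. Split one culture into treated and vehicle arms, and harvest them at matched times.

Effective dose is the next suspect. Use single-use drug aliquots, prepare unstable agents such as MMS fresh, and keep cell number and volume constant. Run one time course and dose series, then choose conditions near a plateau, where small errors matter less, but with little cell death. Flow cytometry or a damage marker will show whether each experiment produced a comparable response.

Harvesting comes third, since pools turn over quickly. Stagger treatments so each sample can be quenched within about 30 seconds, keep extraction cold and identically timed, and add an internal standard with the extractant. A low ATP-to-ADP ratio in controls flags poor handling. Damaged cells often enlarge and dead ones lose their nucleotides, so normalize to intact cell counts. Total NTPs can also serve, but damage can raise them and make dNTPs look lower. This varies with the agent and cell type, so first check that NTPs per intact cell stay stable in yours.

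To find which step matters, extract three portions of one culture, inject one extract three times, and include a frozen pooled reference in every run. Scatter between injections points to the instrument, scatter between extracts to handling, and reference drift to calibration. If all are within about 10%, concentrate on the cultures and dosing. Check the absolute control values too, because a small, noisy denominator can account for much of the variation.

If the spread persists, run four to six independent experiments and analyse log values, pairing each treatment with its own control. At 30% variation, five experiments give a standard error of about 13%, ample for a twofold effect.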